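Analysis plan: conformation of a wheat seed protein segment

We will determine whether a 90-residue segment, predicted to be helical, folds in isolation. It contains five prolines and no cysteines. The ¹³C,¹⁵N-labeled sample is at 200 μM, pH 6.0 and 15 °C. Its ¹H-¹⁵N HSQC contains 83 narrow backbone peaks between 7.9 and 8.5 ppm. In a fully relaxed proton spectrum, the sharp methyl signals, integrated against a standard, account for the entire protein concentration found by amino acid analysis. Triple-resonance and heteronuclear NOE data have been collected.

We will analyze the segment as a predominantly disordered chain under these conditions.

Poor dispersion is an unsafe guide when a folded population has formed particles too large to give visible lines. The spectrum then represents only mobile tails or a small unfolded fraction, and it should be repeated on dilute protein with CHAPS. Here, the sharp signals account for all the protein in the tube, which excludes a substantial hidden population. The 83 peaks also nearly match the 84 expected from 90 residues minus five prolines minus one, so no core is missing. We will therefore use the existing sample and data.

1. We will assign the backbone from the triple-resonance spectra, using carbonyl and nitrogen shifts to resolve crowded positions. Ambiguous residues will be excluded from later calculations.
2. We will reference shifts to DSS and calculate each secondary shift as the observed value minus the random-coil value, corrected for neighboring residues, temperature and pH.
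3. We will look for consecutive positive alpha-carbon secondary shifts. A fully formed helix gives roughly 3 ppm, so smaller sustained values will be interpreted as partial helicity.
4. We will calculate each heteronuclear NOE as the saturated intensity divided by the reference intensity, with uncertainty estimated from spectral noise. Values near 0.8 indicate a rigid backbone, while low or negative values indicate rapid motion.
5. We will identify stretches where both measurements suggest local order and compare them with the predicted helices.
6. We will compare the construct boundaries with those of homologs and look for conserved cofactor sites, since either could explain a failure to fold. Disulfide analysis is unnecessary because there are no cysteines.

The report will describe disorder and residual structure in the isolated segment. It will leave open whether the segment folds within the complete protein or on meeting a partner.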